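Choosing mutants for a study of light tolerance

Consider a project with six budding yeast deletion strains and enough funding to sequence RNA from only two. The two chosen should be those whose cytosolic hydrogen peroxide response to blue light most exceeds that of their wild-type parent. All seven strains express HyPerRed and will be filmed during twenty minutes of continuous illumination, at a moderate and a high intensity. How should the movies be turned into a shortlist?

The shortlist depends on separating the peroxide response from the fading of the probe. Peroxide brightens HyPerRed, but in budding yeast under continuous blue light its fluorescence is constant for a couple of minutes and then declines steadily, even while peroxide accumulates. The probable explanation is that bleaching removes more signal than peroxide adds.

A strong response therefore appears as a shallow decline. An analyst who picks the largest changes from baseline could send the weakest responders for sequencing. Comparisons between intensities fail too, because intensity alters the rate of fading.

A workable remedy is to measure that fading with C199S, a variant of the probe that is equally red but insensitive to peroxide.

1. Prepare separate cells expressing C199S for the strains being compared.
2. Film them at both intensities, using the same blue exposure, red imaging settings and frame times as for the sensor cells. Include an image before the blue light begins.
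3. Divide every cell's trace, for either probe, by that cell's fluorescence before illumination.
4. Average the normalized C199S values for each strain, time point and intensity.
5. Divide each normalized HyPerRed value by the matching average. A ratio above 1 indicates that peroxide has increased.
6. Compare each mutant's ratios with the parent's at the same time and intensity.

Step 5 can reverse the conclusion. If a sensor cell retained 0.75 of its initial brightness while the reference retained 0.60, the ratio would be 1.25, and an apparent loss would be read correctly as a gain.

The calculation assumes that light dims both probes in equal proportion. It reports change relative to each strain's own starting state, so it does not compare absolute concentrations. Since this project asks about the response to light, commit the sequencing budget to the two mutants whose corrected ratios most exceed the parent's.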